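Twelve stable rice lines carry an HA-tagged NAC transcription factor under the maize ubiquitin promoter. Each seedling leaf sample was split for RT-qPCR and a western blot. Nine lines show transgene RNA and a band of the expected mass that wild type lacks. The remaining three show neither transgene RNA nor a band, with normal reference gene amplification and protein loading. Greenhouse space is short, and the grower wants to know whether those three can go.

The three blank lines lack the transcript as well as the protein. To see why that settles the reading, follow how a band arises.

Let M be the amount of transgene RNA, k the translation rate per transcript, and d the protein's degradation constant. Protein is made at a rate kM and removed at a rate d × P. Once these balance, P = kM/d. A lane looks empty whenever P is below the detection limit, which can result from too little synthesis or very fast removal.

Fast removal is the concern when M is high and the lane is still empty. Some transcription factors appear to be cleared by the proteasome in leaves while persisting where their native genes are most active. In that situation, one samples those tissues and treats living leaf cells with MG132 before rejecting anything.

Here M is effectively zero in the blank lines, which predicts no band even for a stable protein. Blocking degradation cannot preserve something that is not being made. Moreover, every line with RNA has a band, so rice leaves evidently let this fusion accumulate. The ordinary leaf screen holds, and the selection follows from it.

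1. Score the three lines as nonexpressers and discard them. Their normal reference amplification and loading argue against failed samples. Silencing or a damaged insert could explain them, but the decision does not depend on which.
2. Sample the same leaf at the same age from several transgene-positive plants of each remaining line.
3. Blot equal amounts of protein, including wild type and a common positive sample on each membrane.
4. Normalize unsaturated bands to total protein, and keep several independent lines with reproducible signals.
5. Establish that the tagged factor is active through mutant complementation or comparison with an untagged version, since P describes quantity alone.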